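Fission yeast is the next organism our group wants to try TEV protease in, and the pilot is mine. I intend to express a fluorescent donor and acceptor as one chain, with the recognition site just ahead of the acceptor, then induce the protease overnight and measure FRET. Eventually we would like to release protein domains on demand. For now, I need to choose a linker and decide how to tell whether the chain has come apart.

My first instinct is the bare canonical site and a long induction, but time doesn't guarantee cutting. In cultured human cells, Cerulean–Venus reporters built that way keep over half their FRET overnight, even with lots of protease. I also won't put methionine at P1′ to stabilize the released piece, because in those cells it nearly abolishes cleavage.

Keeping the P1′ glycine and putting FLAG directly after it gives nearly complete cleavage in that system, with much less protease plasmid. For yeast, it is a starting design, and I should assume neither success nor failure. The tag will stay on the acceptor, which is fine for this pilot.

Mammalian transfection amounts won't translate, so I'll compare no protease with low and high expression. I'll measure FRET per cell and blot for full-length reporter. Good cleavage should give FRET near zero and little uncut band. If high expression leaves much intact, I'll try different flanking residues or move the site.

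I'm cloning the glycine–FLAG reporter first, and I'll carry forward the lowest protease level that clears nearly all the full-length protein.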